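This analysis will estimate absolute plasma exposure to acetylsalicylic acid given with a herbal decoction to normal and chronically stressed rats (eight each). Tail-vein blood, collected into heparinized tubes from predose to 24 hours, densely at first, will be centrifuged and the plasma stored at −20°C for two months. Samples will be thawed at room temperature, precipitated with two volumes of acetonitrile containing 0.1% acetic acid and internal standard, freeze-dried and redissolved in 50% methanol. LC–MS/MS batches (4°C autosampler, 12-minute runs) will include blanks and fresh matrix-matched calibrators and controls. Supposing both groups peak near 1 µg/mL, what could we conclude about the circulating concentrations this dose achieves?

Taken at face value, peaks near 1 µg/mL would mean that this dose produces about that concentration of intact aspirin in the circulation, with little effect of stress.

That reading requires the aspirin to survive from vein to instrument. Blood esterases hydrolyze it to salicylic acid over minutes to hours at ambient or body temperature, and heparin does not inhibit them. Freezing untreated plasma at −20°C slows hydrolysis without stopping it. Substantial loss is therefore expected across collection, two months of storage and thawing, all before the acidified acetonitrile is added.

The internal standard cannot correct for losses that precede its addition. Fresh calibrators and controls share only the extraction and autosampler steps, so every batch could pass while the study samples read far too low. Even the group comparison is insecure, because handling times may vary and stress may alter esterase activity. Measuring salicylate would not recover the answer, since much of it forms in the animal.

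Blood should instead go into chilled fluoride tubes and be spun cold immediately, with the plasma acidified, stored at −80°C, thawed on ice and analyzed promptly. Controls spiked into whole blood and stored plasma should verify stability throughout.

Under the current plan, 1 µg/mL would be only a lower bound. True peaks could be several times higher, and absolute exposure could not be reported.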